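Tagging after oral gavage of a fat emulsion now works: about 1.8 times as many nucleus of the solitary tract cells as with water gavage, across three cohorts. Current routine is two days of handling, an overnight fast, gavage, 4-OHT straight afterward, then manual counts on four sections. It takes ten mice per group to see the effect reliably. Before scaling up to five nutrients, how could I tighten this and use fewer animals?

Your best gain is probably lowering the water group's background, since restraint, esophageal stimulation and stomach distension all activate the NTS. Required numbers scale roughly with the square of noise over effect, so cutting the standard deviation by 30% about halves them. I'd make these changes, in this order.

1. Habituate to gavage itself, with water daily for five to seven days, using a flexible tube and the same operator. Add a few saline injections, since handling alone prepares them for neither procedure.

2. Pilot a later 4-OHT injection. CreER induced by the gavage itself lingers for hours, so immediate dosing tags those cells in both groups. Fat empties slowly, so its signal may outlast that response. Compare your current timing with about three and five hours, using fat and water at each, plus a 4-OHT-only baseline. Choose the delay where water nears baseline and fat stays high, even if total counts fall. The best delay for the NTS is uncertain and depends on your vehicle. Late dosing may miss brief responses, so check a sugar before fixing one delay for all five nutrients.

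3. Recount your existing tissue before using more mice. Take every second or third section through the caudal and intermediate NTS, aligned to the area postrema, and count blind with fixed QuPath settings. Look for the subregion carrying the effect, then fix that region in advance for the new study.

4. Standardize the fast and time of day, and withhold food until three to four hours after injection. Otherwise refeeding gets tagged in both groups. With later dosing, start the fast later to stay within your approved limit. Give a fixed, modest volume, around 10 mL/kg, and return mice to a quiet home cage.

5. Run all five nutrients against one shared water group, with every treatment represented in each cohort and balanced for sex and litter. About twice as many controls as mice per nutrient is efficient. Match volume and, where possible, calories, and analyze per mouse with cohort as a block.

If you mainly want to know whether nutrients recruit the same cells, tag with one, then give a second a week or two later and stain for Fos at 90 minutes. Each mouse then provides its own comparison, with a same-nutrient group setting the overlap ceiling.

Recalculate power after the pilot before dropping below ten, allowing for multiple comparisons and for nutrients weaker than fat.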